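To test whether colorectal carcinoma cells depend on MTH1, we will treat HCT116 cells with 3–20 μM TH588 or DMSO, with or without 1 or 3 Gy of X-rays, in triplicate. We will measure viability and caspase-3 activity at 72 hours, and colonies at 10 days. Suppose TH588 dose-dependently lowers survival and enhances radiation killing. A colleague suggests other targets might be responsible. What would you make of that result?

The inference requires TH588 to harm these cells through MTH1, but the compound also acts on tubulin. It inhibits purified MTH1 at nanomolar concentrations, whereas at micromolar concentrations it disturbs microtubule dynamics and mitotic spindles. That second activity falls within the planned 3–20 μM range and is strong enough to account for the entire result.

Prolonged or faulty mitosis would lower viability, activate caspase-3 and reduce colony formation, all dose-dependently. It could also enhance radiation killing, because mitotic cells are radiosensitive and spindle defects compound the consequences of chromosome breaks. Agreement among the three assays therefore cannot identify the target. DMSO is a much smaller concern, since at a matched level of roughly 0.1–0.2% it should do little.

The colleague's objection holds. The result would show that TH588 kills HCT116 cells and increases radiation killing, probably largely through microtubule disruption, without establishing MTH1 dependence. The decisive test is to compare parental and MTH1-knockout cells, with and without TH588 and radiation. Healthy knockouts that remain equally drug-sensitive, the likeliest outcome, would demonstrate off-target killing. A selective, structurally unrelated inhibitor such as BAY-707, together with mitotic index and spindle staining, would provide supporting evidence.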